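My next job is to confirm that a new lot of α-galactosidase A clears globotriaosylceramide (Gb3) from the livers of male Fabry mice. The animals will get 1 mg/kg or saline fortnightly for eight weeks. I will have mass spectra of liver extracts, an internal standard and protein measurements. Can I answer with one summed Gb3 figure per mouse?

I need to consider whether anything in that sum will resist treatment. In kidney it would, because hydroxylated Gb3 stays put there and about half the total survives this regimen. My samples are liver, though. In these mice it has no detectable hydroxylated Gb3 and clears almost completely at this dose, so separate classes would tell me nothing more. I will quantify against the standard, normalize to protein, add up the species, and judge clearance on total liver Gb3 as a percentage of the saline mean.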